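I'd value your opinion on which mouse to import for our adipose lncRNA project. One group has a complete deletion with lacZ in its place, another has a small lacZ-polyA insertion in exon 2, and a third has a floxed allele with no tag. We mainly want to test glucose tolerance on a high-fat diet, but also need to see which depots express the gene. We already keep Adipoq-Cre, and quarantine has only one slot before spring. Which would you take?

I'd take the floxed allele. With Adipoq-Cre already in house, you can test whether the gene matters in adipocytes, whereas a glucose phenotype in either lacZ line could come from liver, muscle or islets. You can map depots now in wild-type mice by RT-qPCR, comparing chow with high-fat diet and adipocytes with the stromal fraction.

Do that before committing, because Adipoq-Cre will largely miss a gene acting in progenitors. Also ask the donors about strain background, evidence that recombination abolishes the RNA, and whether the loxP sites flank an enhancer or a neighbor's promoter.

Allow two generations to get homozygous floxed littermates with and without Cre. I'd start with 10 to 15 per genotype and sex, feed 60% fat for 12 weeks from about eight weeks old, and test with 1 to 2 g/kg glucose after a six-hour fast. Confirm knockout in isolated adipocytes.

The exon 2 insertion is better if the floxed allele is unvalidated or expression is mainly stromal, provided it really truncates the transcript. The full deletion comes last because it confounds loss of RNA with loss of regulatory DNA. Its lacZ can also be silent despite an intact promoter, so for either reporter, ask for staining from that exact allele that matches the native RNA. Ask whether frozen sperm can bypass your quarantine queue, as that might get you the insertion line too.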